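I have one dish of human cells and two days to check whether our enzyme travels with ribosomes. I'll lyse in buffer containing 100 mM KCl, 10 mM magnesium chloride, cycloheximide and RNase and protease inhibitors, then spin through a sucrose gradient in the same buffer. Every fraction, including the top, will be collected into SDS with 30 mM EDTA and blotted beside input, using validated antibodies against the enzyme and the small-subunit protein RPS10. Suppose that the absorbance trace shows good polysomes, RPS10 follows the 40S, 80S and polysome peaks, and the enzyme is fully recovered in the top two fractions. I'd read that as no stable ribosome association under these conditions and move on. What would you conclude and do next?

My reading depends on the gradient preserving whatever complex existed in the cell, and I haven't measured that. Suppose the enzyme does bind ribosomes but exchanges quickly. Lysis dilutes both partners, the ribosomes move away during a long spin, and released enzyme has nothing to rebind. It would end up at the top. That is entirely plausible, but it describes a transient interaction, and my claim is only about a stable one. A complex that came apart gradually during the run would tend to leave a trail into the gradient, which I don't see.

Could the buffer have stripped off a stable partner? Potassium at 100 mM is close to physiological and far below a usual salt wash, while 10 mM magnesium supports intact ribosomes. Cycloheximide might disfavour the particular ribosomal state the enzyme prefers, but nothing points to that, and it falls within my stated conditions. The EDTA would matter if it met the ribosomes before the spin, but it is added only at collection, when their positions are already fixed.

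Perhaps the ribosomes fell apart, or I lost the bound enzyme. Good polysomes argue against serious RNase damage, and RPS10 shows that the blotted fractions correspond to the trace. Enzyme hidden in a pellet or stuck to the tube would appear as a shortfall against input, yet I recover it fully in the top two fractions. A very small bound pool could still sit below the blot's detection limit, so I wouldn't claim that no molecule ever binds.

Crosslinking could catch brief contacts, but it would ask a different question, need its own specificity controls and compete for my only dish. I have no observation suggesting that it is worth that cost.

The simple account is the stronger one, and I'm confident in it as worded. I'll run the gradient as planned and, given this result, record that the enzyme shows no detectable stable association with ribosomes under these conditions. Then I'll move on.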